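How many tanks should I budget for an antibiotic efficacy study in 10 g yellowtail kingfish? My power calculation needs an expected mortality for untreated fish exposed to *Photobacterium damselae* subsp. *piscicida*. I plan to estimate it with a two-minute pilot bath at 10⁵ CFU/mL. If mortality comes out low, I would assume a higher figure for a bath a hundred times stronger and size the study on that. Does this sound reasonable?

That assumption could leave you badly underpowered. In small kingfish with intact skin, two-minute baths anywhere from 10⁴ to 10⁷ CFU/mL kill some fish but leave survival relatively high, and extra bacteria do not consistently add deaths. The organism kills readily once injected, but has trouble crossing skin and mucus.

Sort out the challenge before the arithmetic. With ethical approval, put each fish under anesthesia, make one 1–2 mm scalpel nick in the tail, and bathe it for two minutes. Mortality then follows dose. Pilot several concentrations this way in replicate tanks of unvaccinated, untreated fish from the study cohort.

This effect is known for a single isolate in 10 g kingfish. If yours is different, begin with small cut and uncut groups at your top dose, equally anesthetized and separately housed. Use the cut if only that group gets enough culture-confirmed disease, and skip it if the uncut fish do too.

Choose your concentration from the pilot, and calculate tank numbers from the mortality and between-tank variation you measure at that dose.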